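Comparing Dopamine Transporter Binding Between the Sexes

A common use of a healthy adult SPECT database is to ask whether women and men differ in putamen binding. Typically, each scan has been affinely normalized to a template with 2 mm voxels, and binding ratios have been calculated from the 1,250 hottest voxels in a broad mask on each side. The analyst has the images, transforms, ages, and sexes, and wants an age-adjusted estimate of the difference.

Recalculate the ratios before comparing groups. Women have smaller heads on average, and because striatal volume scales roughly as intracranial volume^0.4, affine normalization leaves smaller heads with larger striata. A fixed count samples only their hottest core, which can create or exaggerate a female advantage.

Average round(1250 × DET^0.6) hottest voxels per side, where DET is the absolute determinant of the native-to-template affine in millimeters. Divide by reference uptake and subtract one. This removes much of the bias, but check whether any remaining sex difference persists at comparable DET before interpreting it biologically.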